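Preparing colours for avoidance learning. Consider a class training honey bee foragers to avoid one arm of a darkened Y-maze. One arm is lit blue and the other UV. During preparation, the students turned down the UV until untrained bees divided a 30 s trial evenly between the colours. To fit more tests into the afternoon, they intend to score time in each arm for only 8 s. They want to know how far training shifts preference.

A time match belongs to its own window. UV appears to hold bees longer, so equalising time dims it until only about a third enter it first. Blue leads early, and a short test can mistake this for learned UV avoidance.

Recalibrate with 8 s trials at several intensity ratios. Plot the difference between arm times, divided by their sum, against log ratio, and take the fitted zero. With fresh bees, check first entries and second-by-second occupancy separately. If either remains biased, judge learning against controls given identical light exposure.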